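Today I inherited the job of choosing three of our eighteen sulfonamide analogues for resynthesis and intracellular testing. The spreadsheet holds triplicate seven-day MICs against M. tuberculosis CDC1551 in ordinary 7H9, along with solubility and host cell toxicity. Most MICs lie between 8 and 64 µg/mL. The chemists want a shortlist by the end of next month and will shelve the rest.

Sorting this column could discard compounds that work in cells. CDC1551 has a faulty MetH and relies on its other methionine synthase, MetE. Vitamin B12, absent from 7H9 but apparently available in macrophages, switches MetE off. Folate should then get stuck as methylfolate, making sulfonamides far more potent.

So I need new MICs before I rank anything. I'll test CDC1551 beside MetH-intact H37Rv in plain broth, broth with 1 µM cyanocobalamin, and broth with that plus 1 mM L-methionine. I'll shield the plates from light and first titrate B12 until the sulfamethoxazole MIC stabilizes. Each combination needs a drug-free well that grows, since B12 itself can stall CDC1551.

For each analogue, I'll calculate the plain MIC divided by the B12 MIC. A shift that remains with methionine points beyond mere starvation. I can't assume all eighteen will shift equally.

I also mustn't pick winners from sensitized CDC1551 alone, because a general lead has to inhibit H37Rv. Before anything is shelved, I want 0- and 72-hour colony counts for both strains in serum-fed macrophages, with and without drug.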